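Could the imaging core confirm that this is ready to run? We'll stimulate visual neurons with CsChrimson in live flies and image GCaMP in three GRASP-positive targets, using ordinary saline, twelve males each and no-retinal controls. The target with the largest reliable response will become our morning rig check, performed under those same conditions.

You will be reading cells that combine your stimulus with competing signals, so a real input could be cancelled before you see it. Inhibition does this in the fly brain, and anyone wanting to call a silent contact nonfunctional should first retest it under picrotoxin and CGP54626.

Your question, though, is which target responds best in the saline used each morning. One of the three may well be masked, but it would be just as useless for that check as an unconnected cell. Your choice comes out the same either way.

Go ahead as written. Image the dendrites, keep the pulse trains identical, and pick the target that most strongly and consistently exceeds its controls.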